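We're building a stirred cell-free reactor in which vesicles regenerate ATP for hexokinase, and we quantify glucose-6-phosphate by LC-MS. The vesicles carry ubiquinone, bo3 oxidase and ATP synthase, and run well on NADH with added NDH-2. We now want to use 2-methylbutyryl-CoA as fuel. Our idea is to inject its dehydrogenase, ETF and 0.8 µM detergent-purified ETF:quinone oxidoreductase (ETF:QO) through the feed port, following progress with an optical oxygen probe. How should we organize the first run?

An oxygen signal reports electron transfer, but your product also requires a proton gradient. Injected ETF:QO can sustain the first while compromising the second. At about 0.5 µM and higher it can reduce ATP output, although NDH-2 in the same detergent is tolerated at twice that concentration.

Move ETF:QO from the feed into vesicle preparation. For every 4 mg of quinone-containing liposomes treated with 0.5% cholate, add 200 µg synthase, 35 µg oxidase and 120 µg ETF:QO in succession. Incubate in 500 µL at 4 °C for 15 minutes, desalt in the cold, and collect at 100,000 × g for an hour.

Before the run, verify that these vesicles match your old ones on NADH. The tolerance limit is uncertain across preparations, so use that reaction to titrate every protein you still intend to inject.

Then supply ETF and dehydrogenase at roughly 4 µM each, with 5 mM fuel. Run a gramicidin-treated vessel alongside and subtract its glucose-6-phosphate. Calibrate the LC-MS down to low micromolar concentrations, because the yield will probably be small.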